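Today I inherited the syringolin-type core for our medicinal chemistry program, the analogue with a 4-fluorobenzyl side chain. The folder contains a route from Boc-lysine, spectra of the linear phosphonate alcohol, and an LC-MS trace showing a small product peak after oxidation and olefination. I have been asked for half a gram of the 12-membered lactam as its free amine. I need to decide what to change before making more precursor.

Both amides in the old precursor are secondary, so weak closure is unsurprising. My first instinct is to bend the chain with 2,4-dimethoxybenzyl (Dmb) on the central amide. But that nitrogen is bonded to the carbon next to the aldehyde, and I could lose cyclization completely. Hindrance probably overrides whatever folding I gain.

So Dmb belongs on the ε-nitrogen, and that dictates my order of steps. I will start with reductive amination, using 1.3 equivalents of 2,4-dimethoxybenzaldehyde with NaBH₃CN and acetic acid in methanol at 40 °C overnight. I will also switch to Nα-Cbz-lysine, since Boc tends to close worse. Phosphonoacetylation comes second, followed by PyAOP coupling of the amino alcohol and periodinane oxidation.

For closure I will drip the aldehyde into Zn(OTf)₂, TMEDA and triethylamine in THF over two hours, to roughly 5 mM. My side chain should tolerate the final four hours in 9:1 TFA/thioanisole at 50 °C.

The steric argument is unproven, so I will pilot the route and check the monomer mass and 15 Hz vinyl coupling before committing everything.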